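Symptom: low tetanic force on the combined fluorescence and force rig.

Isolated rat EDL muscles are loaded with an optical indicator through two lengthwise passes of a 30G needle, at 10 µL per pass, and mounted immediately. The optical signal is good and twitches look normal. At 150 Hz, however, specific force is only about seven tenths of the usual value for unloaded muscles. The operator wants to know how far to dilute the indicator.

Test the needle before changing the dye. Two such passes alone can remove about 30% of maximal force, far more than the needle's width suggests, while 20 µL of saline adds nothing detectable. The loss shows mainly at high frequencies, so twitches can mislead. Compare untreated, dry-needled, vehicle and indicator muscles at 100–200 Hz, matching handling times. If dry passes reproduce the deficit, try fewer or shorter tracks. Suspect the dye if it falls below vehicle. The 30% estimate rests on limited evidence, so use your own measured ratio.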